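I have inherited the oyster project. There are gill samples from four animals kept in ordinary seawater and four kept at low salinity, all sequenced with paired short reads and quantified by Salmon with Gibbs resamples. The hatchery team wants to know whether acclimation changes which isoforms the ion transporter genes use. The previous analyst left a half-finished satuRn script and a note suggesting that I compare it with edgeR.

One matrix won't suit both programs. Shared reads inflate isoform variance, so I'll import with catchSalmon and give edgeR `catch$counts / catch$annotation$Overdispersion`. That division also helps limma and DEXSeq, but hardly DRIMSeq. It degrades satuRn's ranking, so the inherited script keeps raw estimates. With four oysters per group, satuRn will probably find little. I'll rely on diffSplice in edgeR 4.6 or later, which has much more power while controlling false discoveries. Labs disagree, and wild animals may vary more, so I'll check that my t-test P-values are flat apart from a peak near zero.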